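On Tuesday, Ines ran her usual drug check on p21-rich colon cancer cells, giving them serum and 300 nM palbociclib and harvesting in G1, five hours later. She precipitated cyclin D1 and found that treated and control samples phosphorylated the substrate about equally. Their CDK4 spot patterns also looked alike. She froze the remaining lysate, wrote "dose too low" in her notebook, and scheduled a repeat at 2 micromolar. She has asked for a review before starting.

Blot the frozen lysate for pRb phospho-T826 and total pRb before changing the concentration. If their ratio has dropped, the drug worked in the cells, and Tuesday's result gives no reason to use more.

An effective dose can produce just what Ines saw. Her washes should have removed the inhibitor, and cyclin D1 precipitates can retain T172 phosphorylation after this treatment. Although p21 occupies most of these complexes beforehand, the active ones seem to be p21-free afterward. Her antibody collects both kinds.

The repeat should compare p21, cyclin D1 and cyclin D3 precipitates from shared lysates. For each, she should record recovered CDK4, cyclin and p21, then divide both activity and the most acidic CDK4 spot by total recovered CDK4. A decrease confined to the p21 precipitate would fit effective inhibition. Roscovitine, present throughout stimulation, will show whether her cyclin assay can register a loss.

Evidence for the p21-free pool is indirect. She can check whether cyclin D1-associated activity survives p21 depletion of the treated lysate.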